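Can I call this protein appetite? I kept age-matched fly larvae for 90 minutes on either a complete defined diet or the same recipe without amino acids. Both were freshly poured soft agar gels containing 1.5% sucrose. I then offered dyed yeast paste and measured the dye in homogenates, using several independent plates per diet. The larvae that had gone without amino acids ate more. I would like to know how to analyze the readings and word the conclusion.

Yes, that is the natural reading, and an ordinary comparison of two groups will do.

Protein withdrawal gets harder to interpret when it is done on strong sugar. A 20% sucrose solution is about 0.58 M and makes larvae thirsty, so a change such as faster crawling needs a water rescue before anyone credits it to protein hunger. Your gels contain 15 g/L, which divided by 342 g/mol is only about 0.04 M, and both groups sat on the same moist base. Leaving out amino acids adds no osmotic load. You have no reason to add a rehydration group, so go ahead with the analysis.

1. Subtract the background absorbance of larvae given undyed yeast, since the homogenate itself absorbs some light.

2. Convert the corrected readings to amounts of dye with a standard curve, checking that they fall in its linear range.

3. Divide by the number of larvae in each tube. Confirm that both groups had the same feeding time and were of similar size.

4. Treat each independently prepared plate as one replicate. Average repeated readings of a single homogenate before testing.

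5. Plot every plate, and report the difference between diets with its confidence interval. Welch's t-test is suitable if the values are not badly skewed. If you ran both diets on several days, use a linear model with day as a blocking factor.

You can then write that 90 minutes without dietary amino acids increased yeast intake, consistent with a compensatory appetite for protein. Your diets differ only in amino acids, which is what justifies attributing the effect to their absence. Give both recipes and the length of the feeding window in the methods. Keep the claim to yeast intake, since showing a preference for yeast over other foods would require offering those foods as well.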